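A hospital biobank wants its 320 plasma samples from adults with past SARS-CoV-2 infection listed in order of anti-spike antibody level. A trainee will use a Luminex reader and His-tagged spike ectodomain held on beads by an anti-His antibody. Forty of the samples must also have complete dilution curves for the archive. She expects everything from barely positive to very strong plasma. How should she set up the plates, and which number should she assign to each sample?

**1. The usual first move is to titrate everything and compare EC50 values. Why does that fall short?**

With these beads and samples, EC50 shows weak or no agreement with an independent quantitative assay such as Roche Elecsys S. The curves can level off at heights orders of magnitude apart, yet EC50 marks only the midpoint of each. A curve shrunk a hundredfold keeps the same value. This loss of height is the likely explanation, although unreliable fits to weak or noisy curves could also be responsible. Either way, she should use signal, which ranks samples well even near the plateau.

**2. How should she obtain one number for each of the 320 samples?**

She should first add antigen-free beads to every well to measure nonspecific binding. Each plate also needs a titrated positive plasma pool, which tracks drift and allows calibration against a reference standard.

Next she should dilute each sample 1/100. This gives near-maximal signal and works well, though it is not established as the best dilution. More concentrated plasma adds noise and risks prozone suppression, in which excess antibody lowers the signal.

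Finally, she should calculate log(spike-bead signal / empty-bead signal). Supposing readings of 8,000 and 80, the base-10 score would be 2. Higher scores rank higher, but doubling the signal need not mean doubling the antibody.

**3. How should she handle the forty complete curves?**

She should run eight fourfold dilutions starting at 1/25 and subtract the empty-bead signal at each point. She then calculates area under the curve against log dilution, over an identical range for all forty. For each neighboring pair of points, she multiplies their mean corrected signal by their log-dilution spacing, and then adds the seven products. This area also agrees well with independent measurement.

Because the series includes 1/100, all 320 samples share one readout. She should order the biobank by that log ratio and archive the areas with the forty curves.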